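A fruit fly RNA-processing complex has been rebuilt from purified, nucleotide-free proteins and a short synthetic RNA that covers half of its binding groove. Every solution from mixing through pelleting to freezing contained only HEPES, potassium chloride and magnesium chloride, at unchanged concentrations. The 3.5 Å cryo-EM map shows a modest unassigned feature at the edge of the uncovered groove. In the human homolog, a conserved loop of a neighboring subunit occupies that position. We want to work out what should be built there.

Start from what a map records, which is the average of everything that holds a consistent position across the aligned particles. Any substance the sample has encountered can contribute, whether or not it has a function there.

First, find how much of a reagent reaches the grid. If a fraction f of the final volume is assembly mixture carried along with the pellet, mass balance gives C = (1 − f) × C_buffer + f × C_assembly. For small f, this is approximately C_buffer + f × C_assembly. A millimolar reagent can thus persist at tens of micromolar with a few percent carryover.

Second, relate concentration to binding. At equilibrium, occupancy is C/(C + Kd). An uncovered RNA groove offers stacking surfaces and positive charge, so it may bind a free nucleotide, and a guessed Kd cannot exclude this. Consequently, when assembly includes concentrated nucleotide, that reagent should be fitted first to isolated, nucleotide-sized density in such a groove. How often this retention happens is unknown.

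Third, insert the values for this sample. The components were nucleotide-free, and no solution supplied any. Both C_assembly and C_buffer are zero, so C is zero for every f, and occupancy is zero whatever the affinity. The groove is available, but there is no added nucleotide to occupy it. The final buffer is also a complete list of the additives.

The ordinary approach through homology therefore applies. Superpose the human subunit on the fly core, and confirm from the alignment that the loop itself is conserved. Check that the feature has the volume expected for those residues and follow its connections to the chain. Build the supported residues with the fly sequence, refine against one half-map, and evaluate against the other. Keep the loop if it explains the density better than buffer or ions do, and leave any ambiguous portion unbuilt.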